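**Handout: dark regions in stained cells**

Seeing a bright ring around a dark centre, a hasty observer would call a stained clump of huntingtin protein hollow. A different antibody can fill that same centre. The first antibody's site is probably less available inside, for reasons that remain unknown.

A similar mistake awaits anyone measuring surface delivery of mouse TMC1 by attaching biotin to its outward-facing lysines. The protein can arrive and still label poorly, probably because these residues are pressed against the membrane or paired with opposite charges.

Each method needs one small part of a protein to be available, and can overlook the whole molecule when it isn't.

**Exercise**

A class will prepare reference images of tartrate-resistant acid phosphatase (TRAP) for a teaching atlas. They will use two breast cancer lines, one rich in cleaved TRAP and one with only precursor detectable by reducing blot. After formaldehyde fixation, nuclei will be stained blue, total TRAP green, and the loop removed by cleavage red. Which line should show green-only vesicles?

**Solution**

The colour code equates an unstained site with a deleted one, although an inaccessible site looks the same. Like the huntingtin site or the TMC1 lysines, the loop could be present and unlabelled. The atlas would then display precursor under the caption "cleaved".

Be prepared for green-only vesicles in both lines. Analogy alone can't establish this, but they are known to occur without detectable cleaved TRAP, at least in one breast cancer background. They may contain precursor with a hidden loop.

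Before writing captions, stain and image the two lines identically in at least three independent cultures, and compare the gap between antibodies. Call the vesicles cleaved only if the mismatch is restricted to the cleaving line and blots of isolated vesicles agree. If both lines show it, use the caption "TRAP without accessible loop, isoform unassigned".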